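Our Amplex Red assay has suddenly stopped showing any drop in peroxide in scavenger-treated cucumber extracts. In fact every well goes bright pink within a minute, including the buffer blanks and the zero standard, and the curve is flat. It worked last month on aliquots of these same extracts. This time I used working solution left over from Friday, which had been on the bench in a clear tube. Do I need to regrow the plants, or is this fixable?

This is very likely fixable without regrowing anything. Your working solution has almost certainly gone off, because Amplex Red oxidises to pink resorufin in light, especially once mixed with HRP. The blanks and zero standard contain no extract, so the plants can't be the cause.

Discard Friday's tube and make fresh working solution just before use, typically 100 µM Amplex Red and 0.2 U/mL HRP in 50 mM sodium phosphate at pH 7.4, added 1:1 to samples. Use a frozen dye aliquot that has been kept dark, and wrap the tube in foil.

Before thawing any extracts, run only blanks and freshly diluted peroxide standards, from about 0.5 to 10 µM. After 30 minutes in the dark, the blanks should be almost colourless and the curve should rise steadily.

If the blanks still turn pink, try dye in fresh buffer without HRP. Colour there points to oxidised dye stock, so open a new vial with fresh dry DMSO. Colour that appears only with HRP suggests peroxide contamination, so replace the water and buffer, then the enzyme.

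Once the curve works, rerun treated and control extracts together, using unthawed aliquots if possible. Peroxide declines in storage, so values may be lower than last month's. You'd only need fresh tissue if the controls have fallen too close to the blank to show a drop.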